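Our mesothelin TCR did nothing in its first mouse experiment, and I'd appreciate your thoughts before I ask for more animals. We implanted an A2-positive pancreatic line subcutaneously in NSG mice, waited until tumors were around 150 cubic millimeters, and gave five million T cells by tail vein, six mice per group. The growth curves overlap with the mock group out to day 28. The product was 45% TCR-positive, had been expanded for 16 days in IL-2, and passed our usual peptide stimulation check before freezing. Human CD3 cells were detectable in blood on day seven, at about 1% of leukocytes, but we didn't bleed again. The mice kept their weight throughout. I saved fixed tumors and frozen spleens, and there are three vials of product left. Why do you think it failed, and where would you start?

My best bet is that the tumor presents too little of the epitope, since a peptide check doesn't establish tumor recognition. I'd hold off on mice and work through these in order.

1. Test recognition with one vial, rested overnight. Measure killing and interferon gamma at 1:1 and 5:1 against untreated, interferon-pretreated and peptide-pulsed tumor, alongside mock cells, and stain for A2 and mesothelin. A TCR can miss one line yet recognize others, so include your line overexpressing full-length mesothelin and an unrelated A2-positive, mesothelin-high line. If either works where your tumor fails, consider another model, though the TCR may need abundant antigen. If only pulsed targets work, reconsider the TCR or epitope. Rescue by interferon suggests weak presentation, while failure on pulsed A2-positive targets points to the thawed product.
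2. The cells may not have persisted after 16 days in IL-2, especially without cytokine support. Your 1% CD3 wasn't necessarily TCR-positive, so run vector qPCR on the spleens. If it's low, expand for 7 to 10 days in IL-7 and IL-15 and provide cytokine support in vivo.
3. About 2.25 million TCR-positive cells may have been too few for established tumors. Stain the tumors for human CD3, mesothelin and class I. Absent T cells despite splenic persistence suggest poor entry, while lost antigen or HLA suggests escape.

If unpulsed tumor is killed in vitro, pilot ten million TCR-positive cells against 50 to 100 cubic millimeter tumors, with weekly bleeds and a few tumors harvested on day seven.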